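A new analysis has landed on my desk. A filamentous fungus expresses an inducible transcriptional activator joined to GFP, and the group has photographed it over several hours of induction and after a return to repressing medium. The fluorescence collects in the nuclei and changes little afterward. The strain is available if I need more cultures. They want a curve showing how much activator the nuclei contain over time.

The usual approach is to plot background-corrected nuclear brightness and label it as activator, but that assumes every glowing GFP still has its partner. Proteolysis can remove the factor and leave the tag. I cannot count on seeing the leftovers in the cytoplasm, since in Trichoderma reesei, at least, free GFP appears to pass poorly through nuclear pores. A flat curve could therefore accompany a real loss.

What I need most is a size measurement from the same cultures at the same times.

First I will check which tag orientation complements the deletion, trying both ends. Then I will rerun the time course and freeze a sample as soon as each image is taken. Extraction must be cold, with protease inhibitors.

I will probe a Western blot for GFP, using equal loads of around 20 µg and keeping everything between the full-length fusion and free GFP at about 27 kDa. An untagged strain will identify nonspecific bands. A much lighter load from a GFP-only strain will mark the free tag, and imaging that strain will show whether GFP equilibrates across the nuclear envelope. A stable fusion extracted in parallel will help expose degradation in the tube.

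Unsaturated bands will give me two numbers: full-length signal normalized to loading, and full-length signal divided by all GFP-specific signal. If the second remains high, brightness is a fair substitute. If it sinks, the first becomes my abundance curve, and I need nuclear fractions to make it a nuclear curve.

I will compare this with target transcripts. For turnover, I will try cycloheximide, beginning near 50 µM, and ask whether the intact band vanishes before the glow does. At the earliest times, GFP's roughly 30-minute maturation could instead make me underestimate the protein.

The supporting evidence comes from qualitative whole-cell blots, and fusions differ, so I cannot guess the error. Meanwhile, I can report only persistent fluorescence, with intact activator undetermined and possibly falling.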